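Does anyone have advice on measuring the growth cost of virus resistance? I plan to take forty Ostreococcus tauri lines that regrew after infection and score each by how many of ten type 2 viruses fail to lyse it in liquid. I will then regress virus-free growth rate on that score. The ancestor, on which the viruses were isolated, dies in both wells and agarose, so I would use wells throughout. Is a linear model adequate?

Your only comparison between formats is on the isolation host. The assays can agree on that highly susceptible strain while disagreeing on weakly susceptible ones, which your regrown lines may well be. Such lines can clear in soft agarose without lysing in liquid, and wells can miss up to about half of their plate positives. The cause is unresolved.

Your predictor is a count of negatives, so this could shift lines along the horizontal axis and change the slope, whichever model you fit.

Test all forty lines both ways with matched lysates, starter cultures, light and temperature. Spot 3 µl in duplicate on cells embedded in 0.15% agarose and score at 7 days. Follow triplicate wells against uninfected controls for 15 days. Repeat disagreements in both formats with tenfold dilutions and virus-free filtrate, because discrete plaques indicate propagation but a cleared concentrated spot alone does not.

Calculate a separate score for each assay, state its dose, and fit each separately. If a cost appears with only one score, report it as dependent on the assay.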